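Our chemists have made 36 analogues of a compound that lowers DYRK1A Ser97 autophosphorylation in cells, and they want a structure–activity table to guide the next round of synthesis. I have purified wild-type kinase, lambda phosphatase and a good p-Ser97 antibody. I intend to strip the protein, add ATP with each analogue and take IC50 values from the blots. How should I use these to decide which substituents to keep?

Change the enzyme first, or you will have no curves to compare. Ser97 is phosphorylated once during folding, and stripped mature kinase regains essentially none.

Express DYRK1A Y319E (or Y319D) from a cold-shock vector in E. coli at 6 °C, with 1 mM IPTG for 24 hours. Cold holds back Ser97 phosphorylation, while the mutation mimics the activation-loop phosphotyrosine that apparently must precede it. Cold-expressed wild type gains no signal, and acidic Tyr321 mutants aggregate.

Purify it cold through a C-terminal Twin-Strep tag and then an N-terminal GST tag, leaving it on the beads without phosphatase treatment. Check that ATP raises p-Ser97. At 37 °C, give each analogue dilution 30 minutes, add 0.1 mg/ml BSA for another 30, and then add 100 µM ATP for two hours.

Calculate (compound − no-ATP)/(vehicle − no-ATP) from the bands and fit four-parameter logistic curves. Compare analogues differing at one position, favouring substituents that lower the Ser97 IC50 while sparing tyrosine and peptide phosphorylation. The mutant probably models the folding intermediate only partly, so before commissioning synthesis, confirm the leaders on wild type by dosing cells before induction.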